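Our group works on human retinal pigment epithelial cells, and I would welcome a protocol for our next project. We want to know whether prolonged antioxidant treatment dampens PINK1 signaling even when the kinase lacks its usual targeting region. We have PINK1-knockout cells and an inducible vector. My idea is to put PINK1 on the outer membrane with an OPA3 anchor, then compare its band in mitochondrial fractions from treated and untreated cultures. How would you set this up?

Deliver PINK1 with the HSP60 presequence, depolarize the cells, and measure phospho-ubiquitin. In Flp-In T-REx HEK293 cells, the OPA3 fusion collects at mitochondria but produces no detectable ubiquitin or Parkin phosphorylation, even with depolarization. Your band could therefore look excellent with no signaling for the antioxidant to dampen. Results are mixed across labs, some of which see Parkin recruitment, so step 5 checks the anchor in your retinal cells.

1. Join HSP60 residues 1–27 to PINK1 residues 111–581. Do not trim further, because fusions that start later express normally but fail to activate. Presequence-driven activation works in more than one human line, making it the sensible starting point for yours.

2. Express this construct in your knockout cells. Prepare parallel cultures with wild-type PINK1, kinase-inactive D384A and your OPA3 fusion.

3. Give each either vehicle or 10 µM CCCP for 3 hours. The HSP60 fusion still needs this depolarization.

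4. Isolate mitochondria in cold buffer containing protease inhibitors, phosphatase inhibitors and 200 mM chloroacetamide. Run separate blots for total PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin. Let the ubiquitin blot decide, since even autophosphorylated PINK1 can fail to modify its substrate.

5. Read the controls first. Expect CCCP to produce similar phospho-ubiquitin signals with wild type and the HSP60 fusion, and none with D384A. Against those controls, an abundant but silent OPA3 fusion should be dropped. Should it signal, adjust induction until its abundance matches depolarized wild type, and count it as active in your cells if the signal persists.

6. Run the antioxidant comparison with the HSP60 fusion as your default. Split both pretreated and untreated cultures between CCCP and vehicle, load equal amounts of mitochondria, and report how pretreatment changes the CCCP-induced rise in phospho-Ser65 ubiquitin.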